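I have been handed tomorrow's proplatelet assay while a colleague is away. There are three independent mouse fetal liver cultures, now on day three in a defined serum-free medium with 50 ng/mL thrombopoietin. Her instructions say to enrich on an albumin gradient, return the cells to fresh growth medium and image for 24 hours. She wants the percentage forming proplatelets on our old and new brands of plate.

Is there any reason not to put them back in growth medium? That costs yield when the medium contains serum. With cells matured in serum, I would wash and move them to serum-free DMEM directly after the gradient, because more then make proplatelets within 24 hours, apparently through G1 arrest. Even marrow cells respond, without their usual hirudin. Labs disagree about the benefit, so I would check it on split cultures.

These cells, though, are growing in a medium that has no serum. There is none to withdraw, and replating will not introduce any. I have no grounds for substituting plain DMEM, so I will follow her instructions.

I will enrich each culture, resuspend it gently in warm growth medium and seed both plate brands at equal density. From hourly images, I will work out 100 × proplatelet-bearing megakaryocytes / all megakaryocytes, checking for proper beaded extensions. She will get the paired 24-hour values for each culture, along with viability and raw counts.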